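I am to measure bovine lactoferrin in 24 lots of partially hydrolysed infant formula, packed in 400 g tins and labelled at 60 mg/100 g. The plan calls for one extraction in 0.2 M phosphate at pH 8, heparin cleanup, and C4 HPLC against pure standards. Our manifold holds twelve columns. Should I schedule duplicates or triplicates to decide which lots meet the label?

Before I count columns, I notice that my samples go through two steps that my standards skip. Whenever a substance must be freed from a mixture and then caught again, whatever stays behind or slips past goes uncounted. Replicates share that loss, so they can agree closely and all be wrong.

My lactoferrin may cling to food components, and calcium inhibits its binding to heparin. Either would make me read low, and I could fail good lots. Plain phosphate often works well, but labs disagree about partially hydrolysed formula, where recovery can be nearly complete or only about half. The reason is untested, so I need our own figure.

The first day therefore goes to spiked and unspiked portions, extracted twice in warm phosphate, with spikes bracketing 60 mg/100 g. Percentage recovery is 100 × (spiked result − unspiked result) / amount added.

If that is below 90%, I'll make fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting to pH 6.0 last. On one lab's evidence, heparin binding survives that much urea, the additives work best together, and their recovery falls towards pH 8. Being under 100 mg/100 g, I'll allow time for two or three pooled extractions. Once the spikes come back properly, I'll use their scatter to choose between duplicates and triplicates.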